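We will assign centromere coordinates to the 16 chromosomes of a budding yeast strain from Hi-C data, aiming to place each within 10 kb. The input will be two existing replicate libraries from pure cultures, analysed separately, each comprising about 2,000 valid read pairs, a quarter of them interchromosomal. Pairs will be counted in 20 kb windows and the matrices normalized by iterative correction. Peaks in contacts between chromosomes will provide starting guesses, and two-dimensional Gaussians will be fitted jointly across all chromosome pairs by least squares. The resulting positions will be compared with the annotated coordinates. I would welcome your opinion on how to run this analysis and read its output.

Yeast centromeres cluster, so fitting interchromosomal peaks is sound in principle, and with enough reads it can locate a centre more finely than the bin width. The question is whether these libraries contain enough contacts to define the peaks.

Each has about 500 interchromosomal pairs spread over 120 chromosome pairs, or roughly four per pair. A 12 Mb genome gives about 600 windows and 170,000 distinct interchromosomal cells, so about 99.7% will be empty. Joint fitting helps, but each chromosome still has only about 60 contacts along its entire length. If pericentromeric regions cover roughly 1% of the interchromosomal map and are enriched five- to tenfold, only about three to six of those contacts will mark its centromere.

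At that depth, chance clusters will rival true peaks and misdirect the starting guesses. Iterative correction will give large weights to contacts in barely covered windows, and least squares will chase those spikes. The fit may return 16 coordinates, but expect many to miss the annotation and disagree between replicates by tens of kilobases or more. Such misses would say nothing about the strain's biology.

Pooling the replicates or using a Poisson likelihood would help only modestly. These data will not reliably place all 16 centromeres within 10 kb. Sequence deeper, or remake the libraries if their complexity is low, aiming for roughly a hundred times as many valid pairs, then judge accuracy by replicate agreement and the annotation.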